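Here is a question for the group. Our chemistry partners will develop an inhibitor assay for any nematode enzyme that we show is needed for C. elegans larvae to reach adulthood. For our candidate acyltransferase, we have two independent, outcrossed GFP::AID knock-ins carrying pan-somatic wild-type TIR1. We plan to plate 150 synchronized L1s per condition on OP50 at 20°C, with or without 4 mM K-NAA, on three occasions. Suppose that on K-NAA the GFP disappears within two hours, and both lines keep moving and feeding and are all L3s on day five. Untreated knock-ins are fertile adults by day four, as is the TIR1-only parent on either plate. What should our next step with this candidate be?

Both knock-ins lose their GFP within two hours on K-NAA and are still L3s on day five, while untreated siblings are fertile by day four. The partners want an enzyme that larvae need to reach adulthood, and on its face this qualifies.

Were they to make a good inhibitor and find that worms matured anyway, what in our experiment could have misled us? My best guess is that depletion stops development only in the presence of 4 mM K-NAA. Losing an acyltransferase might weaken a permeability barrier and make a tolerated compound toxic, which the TIR1-only parent wouldn't reveal. But that needs an additional mechanism for which I see no sign. The parent matures on schedule at this dose, and the depleted animals stop at one stage while continuing to move and feed. A developmental requirement explains that more simply than poisoning does.

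Wild-type TIR1 can degrade tagged proteins without auxin, and the tag might impair function, but the untreated knock-ins become fertile adults, so neither accounts for the block. A background mutation is unlikely to be shared by two independent, outcrossed lines and act only on treatment. Spoiled food should have held back the parent too, and dauers wouldn't keep feeding. Any enzyme remaining below GFP detection would mean that even partial loss is enough.

The larvae could be extremely slow rather than permanently arrested, although L3 normally comes within about two days, so this is a severe failure either way. Removing a protein also differs from blocking its active site, but that uncertainty belongs to the inhibitor work and goes beyond what the partners asked us to show.

I would pass the candidate to the chemists now, describing it as required in the soma for development beyond L3 under these conditions. I'm confident that it meets their criterion, and I wouldn't hold up assay development for another worm experiment.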